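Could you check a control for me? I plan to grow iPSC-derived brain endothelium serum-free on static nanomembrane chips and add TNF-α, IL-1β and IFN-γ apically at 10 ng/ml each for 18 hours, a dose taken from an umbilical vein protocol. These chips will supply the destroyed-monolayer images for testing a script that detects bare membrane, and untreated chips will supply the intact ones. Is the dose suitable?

Borrowing a dose from another endothelial model is common, and it can strip away cells you meant only to activate. In one stem cell line grown this way, the mixture disrupts most barriers at 25 pg/ml each and causes noticeable cell loss at 50 to 100, so activation experiments need a titration.

Your chips are meant to show a destroyed layer, however, so overshooting costs you nothing. Go ahead with 10 ng/ml each, confirm the bare areas by eye under phase contrast, and give those images to your script alongside the untreated ones.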